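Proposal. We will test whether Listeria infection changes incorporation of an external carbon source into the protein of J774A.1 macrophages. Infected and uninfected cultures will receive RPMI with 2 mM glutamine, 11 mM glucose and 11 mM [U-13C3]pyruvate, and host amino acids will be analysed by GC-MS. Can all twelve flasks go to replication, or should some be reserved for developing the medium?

Review. Offering a tracer beside a cell's customary fuel gave me pause, since that fuel can exclude the tracer, and replicating blanks achieves nothing. With glycerol, even 2.5 mM glucose can prevent labelling of these cells and their bacteria, probably at uptake. Glycerol studies therefore need about six hours in glucose-free medium with 20 mM tracer, starting at infection.

That failure requires a tracer whose delivery is sensitive to glucose, however. Yours is pyruvate, which labels host amino acids well in this system with equimolar glucose present, and host amino acids are your readout. Keep the medium as written, and use all twelve flasks as six infected and uninfected pairs, each pair prepared on a separate day.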